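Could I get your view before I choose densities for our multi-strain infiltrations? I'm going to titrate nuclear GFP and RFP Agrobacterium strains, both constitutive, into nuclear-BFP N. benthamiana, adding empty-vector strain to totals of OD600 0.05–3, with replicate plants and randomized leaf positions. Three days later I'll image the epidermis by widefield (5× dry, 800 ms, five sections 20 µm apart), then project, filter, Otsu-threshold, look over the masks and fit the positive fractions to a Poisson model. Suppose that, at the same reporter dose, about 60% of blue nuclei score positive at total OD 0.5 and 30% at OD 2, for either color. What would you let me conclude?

A nucleus lights up once its cell expresses at least one reporter T-DNA. If bacteria act independently, the positive fraction is 1 − exp(−m), where the mean number of successful deliveries, m, depends only on reporter dose. Adding empty-vector cells should then change nothing. Your 60% gives m of about 0.92, and 30% gives about 0.36.

Could dense infiltrations just make nuclei dimmer, so the threshold misses them? That would need half the positives to drop out. But constitutive nuclear reporters should be bright after three days, Otsu adjusts to overall brightness, and you're checking the masks, where that many unscored nuclei should be conspicuous. BFP supplies an independent denominator, and both colors agree, so I'd accept the drop as real.

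I'd let you conclude that the bacteria don't act independently: raising total OD from 0.5 to 2 cuts effective transformation per reporter bacterium roughly 2.6-fold, though this doesn't identify the mechanism. For your mixtures, start near a total of 0.5, and use the titration to judge whether extra bacteria repay that penalty.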